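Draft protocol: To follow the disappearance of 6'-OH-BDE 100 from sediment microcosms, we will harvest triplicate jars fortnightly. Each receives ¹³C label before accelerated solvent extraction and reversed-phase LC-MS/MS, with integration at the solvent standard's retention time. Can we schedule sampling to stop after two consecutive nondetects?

Comments: Your stopping rule assumes that hot processing leaves molecules unchanged. Preparation can create new forms, depleting the one being counted. Chemists meet this when ethyl bromide, released while removing protecting groups, attaches an ethyl group to their intended amine.

Here, extraction enhances conversion of both analyte and label into an unidentified OH-pentaBDE that elutes slightly earlier in the same transitions. Ignoring it could bring nondetects early and end sampling while compound remains. Before adopting the rule:

1. Locate the product by comparing an extracted matrix spike with a solvent standard.
2. Find both peaks in every injection's labeled channel.
3. Sum parent and product in each channel, including for standards, before taking the ratio.
4. Record a nondetect only after checking both positions for a coeluting native peak with its confirmation transition.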